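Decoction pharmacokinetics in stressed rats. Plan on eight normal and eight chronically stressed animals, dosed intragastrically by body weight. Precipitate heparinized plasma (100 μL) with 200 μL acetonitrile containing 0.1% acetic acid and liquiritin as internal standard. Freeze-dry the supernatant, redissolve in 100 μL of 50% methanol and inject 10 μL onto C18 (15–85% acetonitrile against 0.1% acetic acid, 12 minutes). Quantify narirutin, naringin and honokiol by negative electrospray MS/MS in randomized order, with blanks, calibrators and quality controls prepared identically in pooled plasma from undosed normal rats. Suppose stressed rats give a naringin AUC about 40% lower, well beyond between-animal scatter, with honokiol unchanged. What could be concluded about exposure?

Could ion suppression by residual plasma components mimic this drop? Calibrating in plasma already accounts for suppression common to both groups, and randomized injection spreads any drift. Stress would have to introduce something that removes about 40% of the naringin signal across the time course while sparing liquiritin, a similar flavanone glycoside eluting fairly nearby. That is unlikely, especially as the main suppressors elute elsewhere: salts at the solvent front and phospholipids late, nearer the unchanged honokiol. The AUC alone cannot distinguish reduced absorption from faster elimination, but the comparison stands. Stressed rats have about 40% lower systemic exposure to parent naringin, with no detectable change in honokiol exposure.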